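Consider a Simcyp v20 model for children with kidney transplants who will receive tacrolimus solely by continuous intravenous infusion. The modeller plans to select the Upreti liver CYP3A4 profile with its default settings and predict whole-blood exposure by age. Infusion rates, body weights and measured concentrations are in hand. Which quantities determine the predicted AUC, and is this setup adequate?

Swallowed drug must be absorbed (fraction Fa) and escape the gut wall (Fg) and liver (Fh), so AUC = Fa × Fg × Fh × dose / clearance. Upreti's default adult-level gut acts through Fg, and that pairing overpredicts oral tacrolimus AUC about twofold in these children. Upreti in both organs removes most of this, leaving peaks high and troughs lowish; labs' results differ, so oral models need both settings checked against local data.

An infusion bypasses first pass, giving AUC = dose / clearance. Fg drops out, so the gut default matters little. Run default Upreti as planned.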